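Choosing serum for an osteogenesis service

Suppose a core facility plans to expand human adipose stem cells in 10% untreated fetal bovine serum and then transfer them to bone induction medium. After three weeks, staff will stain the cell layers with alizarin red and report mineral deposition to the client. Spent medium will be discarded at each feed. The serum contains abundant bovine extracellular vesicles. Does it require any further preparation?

Use the serum untreated, from a lot known to support growth and bone differentiation. Reserve enough for the entire job, expand the cells as usual and seed them at equal density. Keep uninduced wells beside the induced ones, and stain both on the same day.

Serum preparation becomes a concern when vesicles are to be collected or studied, since bovine particles mix with those the cells release. Removing them with a 100 kDa membrane also removes most of the serum protein, and adipose stem cells grow poorly in medium containing 5% of the filtrate. For such work, precipitating the serum with polyethylene glycol gives similar particle removal and preserves their growth, with cell counts and a polymer-only control to confirm its suitability.

Here, however, the spent medium goes to waste, and the measurement is mineral in the cell layer. There is no vesicle preparation for bovine particles to contaminate. Depletion would add labor and alter an established medium without improving the answer. The facility should proceed with its ordinary 10% serum.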